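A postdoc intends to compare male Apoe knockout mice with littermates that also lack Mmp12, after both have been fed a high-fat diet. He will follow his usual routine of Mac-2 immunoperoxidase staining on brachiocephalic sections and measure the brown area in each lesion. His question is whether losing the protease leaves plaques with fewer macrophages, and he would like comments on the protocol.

The protocol needs changing, because this genotype affects the share of cells that his marker detects. Mac-2 leaves many CD68-positive plaque cells unlabelled. Deleting Mmp12 lowers CD68 staining while raising the Mac-2-positive share, and those changes pull his readout in opposite directions. The double knockouts could appear barely different, identical or even richer in macrophages. MMP12 cleaves galectin-3 in vitro, although whether that explains the negative cells in plaques is unsettled.

He should switch to double staining for CD68 and Mac-2, with a nuclear counterstain and matched IgG controls. After counting the whole lesion in three to five sections from each mouse, he should compare two results between genotypes: CD68 content, and double-positive cells as a fraction of all CD68-positive cells.

He should also check CD68 against smooth muscle actin. Smooth muscle cells can gain CD68 and lose actin, so even a lack of overlap would not make CD68 a pure macrophage count. I recommend proceeding once the double stain is included, with each result named for its marker.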